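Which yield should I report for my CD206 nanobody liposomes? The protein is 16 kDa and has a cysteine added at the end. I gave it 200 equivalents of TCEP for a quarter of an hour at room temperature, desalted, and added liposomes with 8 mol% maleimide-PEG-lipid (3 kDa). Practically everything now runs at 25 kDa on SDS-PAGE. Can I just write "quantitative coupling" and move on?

"Quantitative coupling" would hide that you probably attached three lipids per protein: (25 − 16) / 3 = 3. That TCEP treatment can open the buried disulfide, providing two more thiols. Cut it to 5 minutes, or do the 15 minutes on ice, and desalt straight away. Use 4 mol% maleimide-lipid plus 4 mol% methoxy-PEG-lipid. Run both recipes beside free nanobody before dialysis, looking for 25 kDa to give way to about 19 kDa with little uncoupled protein. Gels only suggest the count, so use mass spectrometry if you need certainty.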